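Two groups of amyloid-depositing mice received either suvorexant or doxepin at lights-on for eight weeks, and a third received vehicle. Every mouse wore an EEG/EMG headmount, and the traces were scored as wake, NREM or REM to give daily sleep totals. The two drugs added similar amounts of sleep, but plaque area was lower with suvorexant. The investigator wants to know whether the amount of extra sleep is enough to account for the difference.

A hasty analysis that discounted the doxepin totals for sedation would remove real sleep. To see why, follow how a sleep total is produced.

Suppose a mouse sleeps for a fraction S of the day. A piezoelectric floor, which detects stillness and regular breathing, recognizes some of that sleep and also mislabels some waking time. Its reading is:

M = sensitivity × S + (1 − specificity) × (1 − S).

Define the bias as B = M − S. Subtracting vehicle from drug gives:

Measured gain = true gain + (drug bias − vehicle bias).

A sedating antihistamine can leave a mouse awake but motionless, lowering specificity. At S = 0.5, each percentage point lost adds about seven minutes of false sleep daily. Because the loss varies by drug, equal piezo gains can conceal unequal sleep.

These totals, however, came from EEG/EMG. Brain activity and muscle tone separate quiet wakefulness from sleep, and they are the reference against which B is defined. The investigator already has S, so the bias term drops out and the ordinary comparison follows.

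1. Average total and NREM sleep for each mouse, summarizing the light phase, the dark phase and the whole day.
2. Subtract the vehicle mean from each drug mean to obtain the gains.
3. Subtract one gain from the other. Vehicle cancels, leaving the suvorexant mean minus the doxepin mean. Calculate its confidence interval with mice as the replicates.
4. Accept the match if that interval excludes differences that are substantial relative to the gains. This matters most, because similar means with a wide interval settle little.
5. Estimate the difference in plaque area, with its own interval.

If sleep matches and plaque area differs, duration alone is insufficient to explain the result. Sleep depth and actions unrelated to sleep both remain candidates.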